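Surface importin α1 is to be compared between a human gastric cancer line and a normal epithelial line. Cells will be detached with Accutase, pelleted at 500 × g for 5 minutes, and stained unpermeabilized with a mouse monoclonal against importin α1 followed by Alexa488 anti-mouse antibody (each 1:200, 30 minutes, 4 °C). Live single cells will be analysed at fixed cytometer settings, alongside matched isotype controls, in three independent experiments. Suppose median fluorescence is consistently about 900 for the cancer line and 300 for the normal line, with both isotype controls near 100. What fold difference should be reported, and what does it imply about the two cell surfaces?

We can start with what the fluorescence contains. About 100 units are background in each line, leaving 800 and 200 units of antibody-dependent signal. The raw ratio of three therefore understates the difference.

Surface staining is easiest to interpret in blood cells, which are already in suspension and fairly uniform in size. Ours must be detached, and importin α1 has no transmembrane anchor, so Accutase could remove some. However, the treatment is mild and both lines retain clear signal. Losing the same fraction leaves the ratio unchanged, and creating this gap would require fourfold different retention, which is unlikely with matched exposure.

Size also matters, because the cytometer sums fluorescence over each cell. To explain the whole gap, the cancer cells would need four times the area, meaning roughly twice the diameter and eight times the volume. That would be unusual, and the equal backgrounds argue somewhat against it, since autofluorescence tends to rise with size. A diameter 20% greater is plausible, though, and would reduce the density ratio to about 2.8.

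Finally, could the monoclonal recognise something else? An isotype control cannot exclude that, but we would need an unrelated surface molecule that both cross-reacts strongly and differs between the lines. Nothing here points to one. Knockdown or an antibody against a second epitope would confirm the identity.

We should report about a fourfold difference in background-subtracted median fluorescence, calculated as (900 − 100)/(300 − 100). The likeliest reading is that both lines display importin α1, and that this cancer line has roughly four times as much antibody-accessible protein per cell after detachment. We would need cell diameters before quoting a fold difference per unit of membrane area.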